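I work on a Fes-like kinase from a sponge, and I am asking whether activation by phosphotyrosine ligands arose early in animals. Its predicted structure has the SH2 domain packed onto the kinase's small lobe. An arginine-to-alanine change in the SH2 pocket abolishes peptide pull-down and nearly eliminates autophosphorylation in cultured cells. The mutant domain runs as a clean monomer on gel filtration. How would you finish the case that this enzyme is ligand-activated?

The natural next move is to add a thermal melt and declare the mutant sound. That would leave the main doubt untouched. Melts and gel filtration report on the whole domain, whereas a small rearrangement on the face touching the kinase could lower activity regardless of binding. Evidence for this is limited to one substitution in Fes, so you need to check your own protein.

Begin by listing the SH2 residues that touch the kinase, making sure your model represents the active state. Produce wild-type and alanine domains labelled with ¹⁵N. Your protein probably lacks backbone assignments, so prepare ¹³C/¹⁵N material to obtain them.

The decisive experiment is a pair of ¹H-¹⁵N HSQC spectra recorded without peptide, with pH, salt, temperature and protein concentration held equal. Because both pockets are empty, differences reflect the mutation itself. Do not stop at seeing well-spread peaks, which show only folding. Measure each residue's movement as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Pick out missing peaks and those roughly two standard deviations beyond the background of scarcely moving ones, then locate them on your model.

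A cluster restricted to the pocket favours your interpretation. A trail extending into the interface makes the mutant potentially confounded, although removing a charge can move peaks without loosening a contact. In that case, report that the intact pocket is necessary and seems coupled to the interface. To address binding, seek a cleaner substitution by the same comparison, or see whether ligand activates purified wild-type enzyme.

Next, disrupt the interface deliberately by adding bulk at a tight contact or reversing a charge, together with its neighbours if needed. Alter the SH2 side first to avoid damaging catalysis directly. Confirm unchanged ligand affinity and measure activity. Finally, if you broke a salt bridge, flip its partner too. A rescue would be strong evidence that the contact matters and that the first interface mutant was folded.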